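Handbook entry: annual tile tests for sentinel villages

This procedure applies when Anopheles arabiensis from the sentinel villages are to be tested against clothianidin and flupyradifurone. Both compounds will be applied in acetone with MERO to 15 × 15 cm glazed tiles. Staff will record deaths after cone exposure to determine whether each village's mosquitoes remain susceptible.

1. Give each compound its own tile curve before testing village mosquitoes. With MERO, these insecticides are less potent on glazed tiles than in bottles, by up to about 200-fold, so an area-matched bottle dose can produce false resistance. The gap is established in Anopheles stephensi, and we assume An. arabiensis needs its own calibration.

2. Make every dose with 2000 ppm MERO. Clothianidin is far more sensitive to the MERO level on tiles than in bottles, and raising it from 800 ppm brings that compound's gap down to around tenfold.

3. Prepare doses across several orders of magnitude up to 500 mg/m², so that the curve covers both low and high mortality. Add higher doses of flupyradifurone, which will probably need them for complete kill.

4. Spread 1125 µl on each tile and leave it for 60 minutes so that the acetone evaporates. At this volume, mg/ml multiplied by 50 equals mg/m².

5. Set out uncoated, acetone-only and MERO-only controls. The last is needed because 2000 ppm exceeds the WHO sublethal levels of 200–1500 ppm.

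6. Expose three groups of 10 susceptible colony females per dose for 30 minutes. Use non-blood-fed females aged 2–3 days, since age and feeding affect the response.

7. Offer 10% dextrose after 4 hours to limit starvation, and score at 24 hours.

8. Allow for background deaths. For control mortality of 5–20%, apply Abbott's correction: 100 × (test % − control %)/(100 − control %). Discard the run above 20%.

9. Fit mortality against log dose and estimate the LC99.9. Twice this value is the first discriminating dose to try. Record it as provisional, because formal doses require multi-centre validation.

10. Test each village at that doubled dose, with 2000 ppm MERO and the same timings, so that the results are comparable with the colony's.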